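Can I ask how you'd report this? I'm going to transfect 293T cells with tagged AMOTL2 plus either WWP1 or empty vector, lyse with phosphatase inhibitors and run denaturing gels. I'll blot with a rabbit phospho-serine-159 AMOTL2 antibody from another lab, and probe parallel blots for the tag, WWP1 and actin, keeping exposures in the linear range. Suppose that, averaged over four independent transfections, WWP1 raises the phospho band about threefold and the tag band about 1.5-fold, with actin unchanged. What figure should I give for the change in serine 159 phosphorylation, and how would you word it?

The phospho band reflects both how much AMOTL2 is present and what fraction carries the phosphate. With actin unchanged, the tag indicates 1.5 times as much protein, so the change per unit of AMOTL2 is 3 divided by 1.5, or about 2.

This normalisation suits a defined protein that both antibodies detect proportionally, at a site that survives extraction. Tagged AMOTL2 fits well, given the phosphatase inhibitors, denaturing gels and linear exposures. The phospho antibody could also see endogenous AMOTL2 or related angiomotins that the tag antibody misses, but the overexpressed protein should dominate at its own molecular weight.

The method also relies on the borrowed antibody being selective. If it simply recognised AMOTL2 regardless of phosphorylation, its signal would rise 1.5-fold along with the tag, so that cannot explain a threefold rise. Partial binding to unphosphorylated protein would pull the ratio towards one, making twofold an underestimate. To mislead about the site, the antibody would have to draw much of its signal from another phosphorylated residue that also responds to WWP1. That is unlikely for an antibody raised against a site-specific sequence, and nothing here suggests it. The supplying lab's validation, or an S159A lane, would document the point.

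The figure to report is therefore about twofold, calculated as the phospho-to-tag ratio relative to empty vector within each transfection, then summarised with its spread. Suitable wording would be: "WWP1 co-expression increased AMOTL2 serine 159 phosphorylation approximately twofold after normalisation to total tagged AMOTL2 (four independent transfections). The phospho-serine-159 signal rose approximately threefold and total tagged AMOTL2 approximately 1.5-fold, with actin unchanged."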